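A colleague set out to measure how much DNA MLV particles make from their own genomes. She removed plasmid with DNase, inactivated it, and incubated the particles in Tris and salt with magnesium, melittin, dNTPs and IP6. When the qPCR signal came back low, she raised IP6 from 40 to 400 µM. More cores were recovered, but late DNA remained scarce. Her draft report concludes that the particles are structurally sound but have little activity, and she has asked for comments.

The conclusion is premature, because healthy particles would also be expected to perform badly in this mix. It leaves out ribonucleoside triphosphates, which melittin-permeabilized MLV requires in millimolar amounts on top of IP6 and dNTPs.

Her adjustment assumed that a better-preserved core is a more productive one. That does not hold here. Tenfold more IP6 recovers only a little activity, and although all four ribonucleotides stabilize cores, only ATP or CTP can support efficient synthesis alone.

She should repeat the experiment on the same stock with 6.7 mM neutralized ATP, or CTP at that concentration. IP6 should return to 40 µM, with 3.3 mM MgCl₂ and 6.25 µg/mL melittin. After ten hours at 37 °C, she should purify the DNA, measure early through late products, and look for long molecules by endpoint PCR. A tube containing AZT triphosphate will test whether the signal reflects reverse transcription.

Her original mix belongs alongside these, since the requirement has not been shown across different buffers. The particles become a reasonable suspect only if they stay weak in a supplemented mix that works for a trusted stock.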